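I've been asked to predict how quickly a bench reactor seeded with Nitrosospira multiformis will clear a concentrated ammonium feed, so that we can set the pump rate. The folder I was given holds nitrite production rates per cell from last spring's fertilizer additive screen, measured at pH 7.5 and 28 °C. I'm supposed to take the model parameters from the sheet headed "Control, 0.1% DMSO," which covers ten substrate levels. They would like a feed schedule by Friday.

The DMSO in that heading matters, because these controls may already be inhibited. That much can take roughly 10% to a third off both apparent Km and Vmax even when growth is unaffected, and N. multiformis seems more susceptible than Nitrosomonas europaea.

My model uses v = Vmax × S/(Km + S). If both constants shrink together, predictions at low substrate hardly change, but a concentrated feed puts us near the plateau. I could underestimate capacity by a third and still have a beautiful fit. I can't just scale the numbers up, since labs disagree on the effect and it may not hold for our culture. I need to measure it.

First, I'll mark Friday's schedule as provisional, based on solvent-specific constants that are probably low.

Next, I'll wash four independent cultures and split each into solvent-free and 0.1% DMSO portions, running their curves together all the way to saturation. If there are spare cells, portions at 0.05% and 0.2% will show whether the effect tracks dose.

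Everything stays at pH 7.5 and 28 °C. With pKa near 9.15, the free ammonia fraction is 1/(1 + 10^(9.15 − 7.5)), or about 2.2%. I'll state Km as total ammonium to match the feed.

Each curve gets its own fit. I'll then calculate each culture's log ratio, DMSO over solvent-free, for Km and for Vmax, because their quotient could conceal the shift. The 95% limits are exp(mean ± 3.18 × SD/√4), using natural logs. We can tolerate about 10% error, so the old sheet is usable only if both intervals sit inside 0.90 to 1.10. A large p-value won't settle it.

The final schedule will use the solvent-free means and their confidence intervals across cultures, with solvent bias listed separately. If anyone pursues the additives' mechanisms, I'll suggest dissolving them in medium, or else using minimal, matched solvent with both solvent-only and solvent-free controls.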